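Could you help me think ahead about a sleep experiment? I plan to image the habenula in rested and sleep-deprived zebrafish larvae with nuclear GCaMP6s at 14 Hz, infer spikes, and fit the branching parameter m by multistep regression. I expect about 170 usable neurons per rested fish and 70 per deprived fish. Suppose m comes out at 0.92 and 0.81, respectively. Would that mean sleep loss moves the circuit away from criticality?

Most people would test the two sets of estimates directly. But in habenula calcium recordings, estimated m falls as neurons are dropped, so your unequal counts could produce a gap. For each fish, refit m on repeated random subsets of several sizes and plot the average against count. If the curves are flat across your counts, keep every neuron. If they still rise, read m as a possible lower bound and first try comparing at the largest practical common count. Report that beside the all-neuron result, and credit sleep loss only if the gap survives there and at other counts.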